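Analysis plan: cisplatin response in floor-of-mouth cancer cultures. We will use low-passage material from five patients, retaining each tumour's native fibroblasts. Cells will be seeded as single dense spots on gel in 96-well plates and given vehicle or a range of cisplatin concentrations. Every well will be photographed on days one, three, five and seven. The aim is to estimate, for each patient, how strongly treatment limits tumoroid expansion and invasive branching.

Area measurements in such cultures arise from both cell growth and movement of the supporting gel. If collagen I is included to promote invasion, resident fibroblasts can contract and ruin the matrix within roughly five days, imitating a cisplatin effect. We will therefore prevent this at setup.

Spots of 5,000 cells in 5 µL will sit on 30 µL of collagen-I-free Matrigel at 4 mg/mL, set for two hours. Invasion will be induced with a 1:1 mixture of complete Endothelial Cell Growth Medium 2 and cancer-associated fibroblast supernatant. A single centrifuged, 0.22 µm-filtered pool, collected at 80–90% confluence in DMEM/F12 with 10% serum, will serve all plates.

Outcomes will be area and complexity, perimeter²/(4π × area), each compared with the same patient's vehicle wells.

Because these conditions rest on sparse evidence, untreated wells from every patient must remain unretracted through day seven before we interpret smaller areas as responses. We will also report any fibroblast spreading on the well floor and verify both cell populations by E-cadherin and vimentin staining, excluding double-positive cells from fibroblast counts.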